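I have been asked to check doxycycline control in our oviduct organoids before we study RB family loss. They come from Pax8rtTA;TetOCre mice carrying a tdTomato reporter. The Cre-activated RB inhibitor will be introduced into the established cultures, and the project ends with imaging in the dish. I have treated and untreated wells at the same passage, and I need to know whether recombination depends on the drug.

Where could this mutation do harm? In a mouse, this driver recombines in thymic epithelium without doxycycline, even when the oviduct is clean, and RB family inactivation there can cause fatal overgrowth. For an animal experiment, I would therefore collect untreated thymus.

Here, though, the inhibitor only ever enters cultured oviduct cells. No donor carries it, so no thymus is at risk. The ordinary comparison answers my question. I will count the fraction of tdTomato-positive cells in both sets of wells and proceed if labeling is strong with doxycycline and negligible without it.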